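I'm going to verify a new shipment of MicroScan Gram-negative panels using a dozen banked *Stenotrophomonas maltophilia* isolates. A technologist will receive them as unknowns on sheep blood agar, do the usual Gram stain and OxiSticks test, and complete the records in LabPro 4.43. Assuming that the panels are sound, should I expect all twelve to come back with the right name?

You could get wrong names from perfectly good panels. Certain *S. maltophilia* isolates read positive on OxiSticks, and once that is entered, LabPro can report a different non-fermenter because the biotype itself has changed. For isolates misnamed this way, a negative entry brings back *S. maltophilia* at high probability.

Before blaming the shipment for a mismatch, check its oxidase field. If it is positive, compare the names that the same wells give with each entry. Don't overwrite the field just because you know what is in the vial.

Where the names differ, get a second product, such as Bactident. It reads negative on some of these isolates, most likely owing to a difference between the kits. Have your technologist, still blinded, use both kits on one fresh culture with controls, observing each kit's time limit and keeping both results.

If both come up negative, score the panel on the oxidase-negative biotype, with 85% as the threshold for high probability. Otherwise, confirm that culture's identity independently and document the oxidase findings alongside the mismatch. Judge the shipment once those cases are resolved.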